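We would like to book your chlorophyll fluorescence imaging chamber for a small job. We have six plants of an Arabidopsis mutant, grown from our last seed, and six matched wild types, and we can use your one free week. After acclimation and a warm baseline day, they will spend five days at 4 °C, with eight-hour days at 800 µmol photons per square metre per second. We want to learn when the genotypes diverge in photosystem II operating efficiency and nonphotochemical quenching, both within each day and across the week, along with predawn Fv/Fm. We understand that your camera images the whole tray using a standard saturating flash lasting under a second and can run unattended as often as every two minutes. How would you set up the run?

With one week and no spare seed, it is tempting to image every two minutes and thin the data afterward. That assumes measuring leaves the plants unchanged, so let's count. We would deliver 240 saturating flashes per day, or 1,200 over the cold period, even with none at night.

Would the extra light matter? Assuming a typical flash of 6,000 µmol per square metre per second for 0.8 seconds, it adds about five percent to your daily dose. That makes total light and sustained heating minor worries. The peaks bother me more. Cold slows carbon fixation and repair, and I know from plant physiology that photosystem I is vulnerable both to chilling in the light and to repeated intense pulses, and recovers slowly. Your strong background light may protect it by keeping it oxidized, but we cannot assume the mutant retains that protection.

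Wouldn't the wild types control for this? Only if both genotypes respond equally to flashing. Otherwise we could bring forward, or even create, the divergence you want to date. Since every flash covers the whole tray, there would be no unflashed plants to reveal it. This is only a risk, but you cannot repeat the run, and two-minute resolution adds little to changes unfolding over hours and days. The fastest changes should come just after dawn, so one extra image belongs there.

Then there is the quenching calculation, which needs a dark-adapted maximum fluorescence. Cold plants can stay quenched overnight, so using each morning's value could hide a sustained difference. Your warm baseline already supplies a relaxed reference, and leaves grow little at 4 °C, so it should remain usable.

I am fairly confident that sparse sampling will answer your question. Let's take one predawn Fv/Fm image, then light-adapted images at fifteen minutes and hourly from the first hour, with the last just before dusk and no other night flashes. That is ten flashes daily, on the baseline day too, with quenching calculated against each plant's warm predawn maximum.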